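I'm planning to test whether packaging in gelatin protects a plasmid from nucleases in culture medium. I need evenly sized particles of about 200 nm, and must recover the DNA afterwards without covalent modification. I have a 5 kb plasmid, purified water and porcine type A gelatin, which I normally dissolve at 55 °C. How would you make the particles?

Since your preparation starts with heating, you need to decide where the heating stops. Warmth acts differently on free chains and on complexes that have already formed, so its place in the sequence can matter as much as its amount.

It would be natural to add plasmid to the hot gelatin, imagining that loose coils wrap it best. In fact that can give particles over twice as wide and much less uniform, possibly because compact packing requires helices. Your protection figure would then describe an ill-defined mixture instead of the carrier you meant to test.

Dissolve hot, but cool the gelatin to 37 °C before assembly, and bring the plasmid there too. Start with 3 mg/mL gelatin, add an equal volume of 100 µg/mL DNA, and vortex at top speed for a minute. Look for 150–200 nm and a polydispersity index near 0.2, screening other ratios if you miss.

After that, heat becomes useful. Four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C stabilize the particles without a crosslinker that might bind your DNA. Count them before and after four hours in medium, expecting roughly a third to remain, several times more than without cycling.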